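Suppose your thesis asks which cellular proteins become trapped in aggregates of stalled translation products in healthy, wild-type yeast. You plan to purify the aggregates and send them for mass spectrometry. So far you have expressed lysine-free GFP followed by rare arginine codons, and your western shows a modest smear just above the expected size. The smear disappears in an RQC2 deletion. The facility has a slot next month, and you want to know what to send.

Before booking that slot, ask what you would be purifying. Your smear shows that Rqc2 adds alanine-threonine tails. It does not show aggregation, and you might get a list of proteins that bind soluble reporter.

Removing lysines lets a chain evade Ltn1, but GFP tolerates that removal badly and accumulates poorly, perhaps because it misfolds. Proteasome inhibition plus immunoprecipitation can reveal its aggregates, but then your cells are no longer unperturbed.

So change to a carrier that remains plentiful. Take HA-tagged Protein A ZZ, swap every lysine for arginine using preferred codons, and keep the junctions lysine-free. Put a hammerhead ribozyme and in-frame GFP after it, with no stop, so that ribosomes stall on cleaved message. Keep both features, because we don't know how much each contributes.

First compare stop-codon versions with and without lysines, which should look alike. Next, clear your extract at 1,000 g for five minutes, boil in SDS, and blot everything, including the stack. When you see a second, much slower smear that also needs RQC2, you have something worth purifying.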